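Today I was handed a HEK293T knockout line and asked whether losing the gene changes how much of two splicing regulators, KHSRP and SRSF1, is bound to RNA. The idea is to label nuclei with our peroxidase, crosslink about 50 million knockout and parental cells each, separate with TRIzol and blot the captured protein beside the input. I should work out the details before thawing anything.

To see a decrease, I need a solid parental band to start from. Reaching for UV would work against me, because in HEK293T the standard 400 mJ/cm² at 254 nm gives much weaker recovery than a low dose of formaldehyde. The stronger capture keeps its RNase dependence and still leaves out actin and histone H3.

Both lines will therefore get their minute of labeling and then 0.1% formaldehyde, for 10 minutes at room temperature, with 5 minutes of 125 mM glycine to finish. I will run lanes without RNase and without crosslinker, and compare each capture with its own input.

My two targets may behave differently. KHSRP binds through KH domains, whereas SRSF1 has RNA recognition motifs. Proteins with those motifs usually benefit less and can turn up uncrosslinked, so SRSF1 in that lane would not mean the preparation failed.

A change could also reflect altered protein partners, so any statement about direct binding will need a UV repeat with an unirradiated control. I will do the knockout comparison with formaldehyde first.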